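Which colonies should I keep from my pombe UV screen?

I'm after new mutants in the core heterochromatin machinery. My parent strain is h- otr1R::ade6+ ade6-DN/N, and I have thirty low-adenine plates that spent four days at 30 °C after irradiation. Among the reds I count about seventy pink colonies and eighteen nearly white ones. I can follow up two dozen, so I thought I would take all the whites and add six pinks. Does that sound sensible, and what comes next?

Fill your two dozen places with pinks that match a clr4∆ control carrying ade6-DN/N. With that allele, clr4∆ stays visibly pink despite having no H3K9 methylation, and dcr1∆ and ago1∆ are pink too. The familiar "white" description fits strains with ade6-m210.

Your whites could have defects in Hsp90, Mas5 or RNA polymerase II transcription, and may hold more heterochromatin than your pinks. Some might not express the reporter at all. In epe1∆ cells, for instance, stray heterochromatin can shut off ade5 and block pigment production.

I would work in this order:

1. Verify the endogenous allele, then plate the parent and the matched clr4∆ exactly as you plated the screen. This matters most. Experience varies between labs, and the pattern may not hold on your plates, so trust the shade you actually see.

2. Pick colonies of that shade. Save the whites separately only if unconventional regulators interest you, and check their reporter RNA by RT-qPCR before calling them desilenced.

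3. Restreak your picks next to both controls. Demote any that are very slow or temperature-sensitive on rich medium, as chaperone mutants tend to be. Don't reward strong growth without adenine, because those mutants beat clr4∆ at it.

4. Run RT-qPCR for tlh or cenH. These transcripts climb sharply with general heterochromatin loss but remain mostly off in RNAi and chaperone mutants.

5. Finish with H3K9me2 ChIP at native dg and tlh, relative to act1. Background signal at both means a clr4∆-like defect. For an RNAi defect, expect about a third to a half of wild type at dg, with tlh preserved. Both classes lose the mark on the reporter, so it cannot tell them apart.

Color only enriches for what you want, and nobody can tell you in advance how many pinks will be real hits.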